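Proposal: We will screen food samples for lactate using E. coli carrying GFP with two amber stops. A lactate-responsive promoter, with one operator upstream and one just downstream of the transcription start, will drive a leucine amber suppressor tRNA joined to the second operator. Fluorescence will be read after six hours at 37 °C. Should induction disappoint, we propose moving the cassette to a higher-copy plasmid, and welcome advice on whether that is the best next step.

Review: Before choosing a fallback, consider what RNA this cassette makes. A control element lying after the transcription start is copied into the product. When that product needs a precise end, the design depends on something removing the addition, and a cell's ability to trim its own precursors doesn't guarantee that it will trim an engineered one.

Here the addition is the second operator, and you are relying on RNase P to take it off the tRNA. With this promoter and a leucine suppressor, the 5′ extension can abolish activity, although why host processing falls short is unresolved. Expect fluorescence near background with or without lactate. You would read that as too little expression, and extra plasmid copies would supply more of the same extended RNA.

I would change the junction first. Keep both operators where repression requires them, and insert a self-cleaving hammerhead ribozyme after the transcribed one. Attach the mature tRNA with no spacer or cloning scar, so that cleavage falls immediately before its first nucleotide. Make the ribozyme's 5′ arm complementary to the tRNA's first several bases, and finish with a processable 3′ trailer and a terminator. This restores activity in the lactate system. Before screening any food, compare cassettes with and without the ribozyme, induced and uninduced, alongside a constitutive suppressor to confirm that the reporter works.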